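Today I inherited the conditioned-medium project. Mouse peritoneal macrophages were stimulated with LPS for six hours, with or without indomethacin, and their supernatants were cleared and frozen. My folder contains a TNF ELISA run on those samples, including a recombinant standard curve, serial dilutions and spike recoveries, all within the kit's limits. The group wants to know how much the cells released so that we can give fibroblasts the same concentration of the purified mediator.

Most people would read the concentration off the curve and dose accordingly. I would hesitate if the target were PGE2, whose ELISAs can overread in these supernatants, probably by recognizing related cyclooxygenase products. That finding varies between labs and needs checking locally against isotope-dilution LC-MS/MS. Our target, though, is TNF, a protein, and its antibodies do not recognize those lipids. So I'll proceed normally: fit the standards, correct the sample values for dilution, and prepare recombinant TNF at the resulting concentration.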